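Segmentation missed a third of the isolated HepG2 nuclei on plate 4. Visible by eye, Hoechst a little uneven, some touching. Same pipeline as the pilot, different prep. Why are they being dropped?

Most likely, this prep's uneven staining puts dim nuclei below the pilot's threshold. Overlay the mask from before filtering on a bad field to distinguish the causes:

1. If missed nuclei have no mask or only fragments, lower the threshold or use an adaptive one, with light smoothing and hole filling.
2. If touching nuclei share a mask, they are probably rejected as oversized. Split them with a shape-based watershed.
3. If good masks disappear later, widen the size and shape limits, since isolated nuclei vary between preps. Those frozen in 70% glycerol may stay shrunken after dilution and fall below a minimum size set on fresh ones.

If tuning fails, try StarDist or Cellpose. Check against a few hand-counted fields and rerun every plate with the final settings, because selective losses bias results. Next time, resuspend gently and premix the Hoechst before plating.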